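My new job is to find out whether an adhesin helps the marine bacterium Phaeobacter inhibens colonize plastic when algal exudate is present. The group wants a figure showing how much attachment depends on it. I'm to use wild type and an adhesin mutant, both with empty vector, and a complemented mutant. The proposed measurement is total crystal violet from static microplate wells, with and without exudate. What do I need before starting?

A hasty figure could put the adhesin's contribution at zero when it is real. In static Shewanella algae cultures, an empty plasmid raises baseline biofilm enough to conceal a roughly twofold response in totals. Carriers there form a heavy ring, which probably drowns out the change on the well bottom. Whether anything similar happens in Phaeobacter is unsettled, so I won't assume it either way.

What I need most is the original wild type and mutant, without the vector. They give me the adhesin's effect regardless of how a vector might obscure it.

I'll grow those two alongside the three carriers, each with and without exudate, using independent starters and medium blanks. Strip plates will let me see the walls. Only the carriers get the vector's antibiotic and any inducer.

After incubation I'll rinse, stain with 0.2% (w/v) crystal violet and wash off the excess. Then I'll photograph each bottom and each air–liquid ring, since that information is gone once the solvent goes in. The pictures will show me where to look, but won't give the group its number.

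Next I'll dissolve the dye in 30% (v/v) acetic acid, read OD590 and subtract blanks. I'll calculate the wild-type-to-mutant ratio in each medium, once for the plasmid-free pair and once for the empty-vector pair, and compare their baselines too.

If the vector changes nothing, totals will serve for everything. Masking would appear as a higher baseline and a ratio nearer one in the carriers, and my extra strains wouldn't fix the rescue comparison. With a bottom difference still visible, I'd first try extracting the bottom alone, though that is untested. With that difference gone too, I'd test the additives or switch complementation systems.

Today I'll streak all five strains, and the figure's effect size will come from the plasmid-free pair.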